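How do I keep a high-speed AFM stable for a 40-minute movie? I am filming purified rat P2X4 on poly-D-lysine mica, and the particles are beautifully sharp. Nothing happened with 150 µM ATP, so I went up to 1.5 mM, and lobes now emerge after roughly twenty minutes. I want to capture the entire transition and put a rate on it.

You may only need seconds of footage. Poly-D-lysine appears to hamper P2X4, so your rate could mostly reflect the coating. The mechanism is unsettled, so compare surfaces with identical pH and ATP delivery.

Treat bare, freshly cleaved mica with 1 M KCl, 10 mM Tris-HCl, pH 8.0, for 30 minutes. Rinse into calcium-free imaging buffer, adsorb the receptor, and add 200 µM caged ATP. Take a baseline, then uncage at two frames per second. Let the particles wander. You regain sharpness by finding them in every frame, aligning them and averaging about ten per time point.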